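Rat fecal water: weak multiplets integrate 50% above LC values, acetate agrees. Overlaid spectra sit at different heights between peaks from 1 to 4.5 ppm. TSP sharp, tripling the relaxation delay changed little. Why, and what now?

Your integrals most likely include a broad background from proteins, mucins, polysaccharides and lipid aggregates. That explains the different heights between peaks. The extra area scales with window width, so it inflates weak multiplets while barely affecting acetate.

Check by running one bad sample with CPMG, using about 80 ms total echo time, and passing another aliquot through a 3 kDa filter. If the floor drops and values approach LC, you have the cause. If neither helps, look for an instrumental baseline error from phasing, the water tail or distorted first FID points, which may also show in a buffer blank. If only certain compounds remain high on a flat baseline, suspect overlapping sharp peaks and check a J-resolved spectrum.

For existing data, subtract from each point the minimum within about 175 Hz either side (at 700 MHz), rezero on a signal-free region and exclude the area around water. Tune that width against ultrafiltered aliquots, since too narrow erodes peaks and too wide leaves background. Flatness does not prove accuracy, so recheck against LC. Alternatively, fit the multiplets with a local baseline, or fit library spectra with a smooth background term. Correct each spectrum individually using the same settings, since subtracting a blank cannot remove a background that varies between rats.

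For new samples, spin at about 15,000 g for 10 minutes, then ultrafilter at 14,000 g for 30 minutes at 4 °C. Rinse the filters ten times first, because their glycerol lands at 3.5 to 3.8 ppm, and add TSP afterwards. Confirm recovery with a spike before filtration and compare several samples with LC. If filtering is impractical, correct as above or use CPMG throughout, calibrating in matrix for T2 losses.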